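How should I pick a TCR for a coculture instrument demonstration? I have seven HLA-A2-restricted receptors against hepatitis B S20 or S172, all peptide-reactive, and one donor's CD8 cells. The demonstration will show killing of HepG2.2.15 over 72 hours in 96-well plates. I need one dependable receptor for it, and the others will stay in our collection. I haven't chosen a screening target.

Screening on one line can mislead when that line stands in for others, because weak display there hides receptors that work elsewhere. An S172 TCR, for instance, can miss HepG2.2.15 yet kill higher-envelope HepG2-SML, possibly because it needs more antigen.

That may happen in your screen, but HepG2.2.15 is the very cell you need killed. A receptor that misses it is unsuitable for the demonstration, whatever else it recognizes.

Just screen on HepG2.2.15, with parental HepG2 for specificity. Titrate TCR-positive effectors from 1:1 to 1:50, read viability at 72 hours, and choose the receptor that kills specifically with the fewest effectors.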